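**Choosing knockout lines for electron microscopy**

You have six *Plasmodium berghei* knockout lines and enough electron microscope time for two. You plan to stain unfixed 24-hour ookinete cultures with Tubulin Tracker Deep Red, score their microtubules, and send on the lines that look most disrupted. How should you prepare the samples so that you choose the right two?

Permeabilize them first. The mature ookinete's membrane restricts dye entry, so direct staining can make normal lines appear to lack microtubules. Give each line and a wild-type control 250 µg/mL lysophosphatidylcholine for 2 minutes, wash, and then stain. Results differ between labs, so include untreated wild type in the first run, and drop the treatment if it labels.

Expect only some treated cells to label, and record that fraction for each line. Because dark cells may simply lack dye, prioritize the two lines whose labeled cells differ most in pattern from wild type.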